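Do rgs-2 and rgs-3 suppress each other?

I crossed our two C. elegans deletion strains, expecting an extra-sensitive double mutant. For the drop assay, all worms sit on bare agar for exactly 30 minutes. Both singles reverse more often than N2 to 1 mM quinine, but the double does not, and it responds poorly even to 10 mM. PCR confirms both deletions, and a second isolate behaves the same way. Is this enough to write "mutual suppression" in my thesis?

First run all four strains at 10, 30, 45 and 60 minutes off food, with N2 at every point. These mutants start out looking defective and later become hypersensitive. Expect singles to switch by about 30 minutes and the double at 45 to 60. Your identical wait may have caught them on opposite sides of that change.

Stagger transfers and use new worms for each point. Test buffer, 1 mM and 10 mM quinine, counting reversals within four seconds in at least 40 animals per condition across three days. That resolves only differences of around 20 percentage points.

At each dose and time, calculate the mutant fraction responding minus the N2 fraction, since N2 avoidance also declines without food. Plot the differences, test the genotype-by-time interaction, and continue past an hour if a curve is still climbing.

If the double recovers at 10 mM and overtakes N2 at 1 mM, report delayed hypersensitivity. These timings rest on limited evidence, so confirm your own with fresh animals before writing the chapter.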